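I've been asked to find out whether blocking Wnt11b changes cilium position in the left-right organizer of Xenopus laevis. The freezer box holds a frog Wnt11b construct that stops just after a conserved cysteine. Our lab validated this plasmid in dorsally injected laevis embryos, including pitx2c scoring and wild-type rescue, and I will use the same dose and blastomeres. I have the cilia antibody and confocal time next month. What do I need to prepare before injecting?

The main thing is to use the existing plasmid unchanged, at its established dose, alongside control siblings. I'll sequence the new prep to confirm its identity and then book the frogs.

I did wonder about that stop position. It becomes a concern when someone copies an endpoint by alignment into another species' Wnt, because the resulting protein may accumulate poorly and inhibit weakly even with the cysteine retained. If I were making a human version, I would build several nearby truncations and compare their protein levels and pitx2c patterns.

But this exact plasmid has been validated in these embryos, with this delivery. No endpoint is moving between orthologs, and looking at cilia doesn't alter the protein being made. A new series would only repeat a decision already settled.

So I'll coinject a lineage tracer, confirm targeting, and measure cilium position blind in embryos with an intact organizer. I'll repeat across clutches and include a rescue group, since the cilia readout is new and deserves the usual specificity control.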